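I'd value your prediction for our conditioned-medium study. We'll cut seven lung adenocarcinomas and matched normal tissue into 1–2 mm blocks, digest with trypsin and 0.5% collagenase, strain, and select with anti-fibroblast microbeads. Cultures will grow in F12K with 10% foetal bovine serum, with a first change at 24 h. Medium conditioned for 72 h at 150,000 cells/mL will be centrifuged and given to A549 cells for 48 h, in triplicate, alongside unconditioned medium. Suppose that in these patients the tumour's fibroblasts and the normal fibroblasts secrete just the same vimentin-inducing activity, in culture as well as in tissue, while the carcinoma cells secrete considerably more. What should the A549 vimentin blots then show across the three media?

Only the tumour digests contain carcinoma cells, so any that slip through the beads would add activity to just one side of your comparison. Could enough persist to show on a blot? Supposing they secrete five times as much per cell, they would need to make up roughly a tenth of the culture to raise its activity by 40%. That is unlikely here. Positive selection removes most of them, the 24 h change discards those that haven't attached, and primary lung carcinoma cells generally grow poorly on plastic in ordinary serum medium, where fibroblasts thrive. A residual 1% would add about 4%, well within blot variation.

Both media are conditioned at the same cell density for the same time, so they should carry essentially the same activity. I'd expect the unconditioned lanes to show the basal vimentin that A549 cells normally express, and both conditioned media to give stronger bands of about equal intensity. Individual pairs will scatter, but across the seven patients there should be no consistent tumour-versus-normal difference.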